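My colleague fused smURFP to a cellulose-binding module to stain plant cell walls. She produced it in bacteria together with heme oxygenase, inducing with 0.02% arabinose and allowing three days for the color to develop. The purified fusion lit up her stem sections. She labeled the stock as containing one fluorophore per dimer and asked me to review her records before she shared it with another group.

Quoting a published ratio is customary, but biliverdin loading shifts with expression level, even in long cultures. Her induction could leave only about a fifth of chains filled. She should repeat it at 0.002% arabinose, which may fill most chains, then add tenfold excess biliverdin to that protein and repurify to approach two per dimer. Those expectations are tentative for a fusion. Denaturing intact-protein LC-MS will settle the label: fluorophores per dimer equal 2 × holo/(apo + holo), using deconvoluted intensities for the bare chain (apo) and its +583 Da form (holo).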